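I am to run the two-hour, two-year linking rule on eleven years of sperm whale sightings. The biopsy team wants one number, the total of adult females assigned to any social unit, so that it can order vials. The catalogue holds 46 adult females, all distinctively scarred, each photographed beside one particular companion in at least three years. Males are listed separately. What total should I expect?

I needn't fear losing track of poorly marked animals, since all these females are distinctive.

What gives me pause is stacking so many years under a rule that never forgets an encounter. Connections pile up, and sets that mostly lived separately can end up under one label. With sperm whales, that can fuse gradually merging units or matrilines that are often apart, and distort relatedness within units. It may well happen in this catalogue.

To do damage, though, it needs a question that depends on where the boundaries fall, and mine doesn't. Every female already qualifies through her companion. Whether two sets of six are listed separately or as one set of twelve, they need twelve vials.

So I expect 46, however many units come out. I'll apply the usual rule to the whole record, count each assigned female once, and send the team that total.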